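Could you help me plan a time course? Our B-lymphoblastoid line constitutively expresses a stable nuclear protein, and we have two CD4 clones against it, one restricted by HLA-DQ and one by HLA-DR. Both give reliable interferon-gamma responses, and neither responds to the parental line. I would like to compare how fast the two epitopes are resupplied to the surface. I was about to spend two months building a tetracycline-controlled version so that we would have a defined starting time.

Your existing line can give you that starting time. An inducible version would add the wait for protein to build up, potentially days, and could make both epitopes look slow.

Remove the displayed epitopes with acid instead. Despite its reputation for resisting brief washes, class II can lose essentially all recognition after **20 minutes on ice at pH 3.1**.

1. Wash in PBS, then give that treatment in 0.131 M citric acid and 0.066 M Na2HPO4.
2. Neutralise with plenty of complete medium, wash repeatedly, and return the cells to culture.
3. Collect treated and untreated cells immediately, through the first day, and on several later days. Stop resupply with 1% paraformaldehyde for 10 minutes, followed by 0.2 M glycine for 10 minutes and washing.
4. Test 100,000 targets against 2,000 T cells for 18 hours, checking by peptide titration that neither clone is saturated.
5. Plot (treated − parental)/(untreated − parental) for each clone.

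Evidence is especially thin for DQ. Confirm that both curves start near zero, adjusting exposure if necessary, and that treated cells survive and present added peptide.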